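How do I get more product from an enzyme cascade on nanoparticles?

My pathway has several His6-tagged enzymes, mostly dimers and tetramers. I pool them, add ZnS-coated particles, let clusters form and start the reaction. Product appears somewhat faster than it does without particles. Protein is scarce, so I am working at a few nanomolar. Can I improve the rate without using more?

Stop pooling the enzymes. Put the particles in buffer, add the enzyme for the first reaction, mix gently and leave it for 10 minutes. Continue down the pathway in the same way. This generally beats pooling, whereas working up the pathway from its end is the poorest option. The likely explanation is that tagged enzymes stay where they first land, although the resulting arrangement has not been confirmed.

If your particles are quantum dots, you can often gain more by rationing them. For N enzymes, add 1/N of the dots before each one, allowing 10 minutes after every addition. On nanoplatelets, treat that variation as an experiment.

Not every lab sees an improvement, so test both versions in triplicate alongside pooled and particle-free samples. Hold enzyme concentrations and the final incubation constant, add substrate and cofactors last, and switch off the shaker. Look at early times, when the benefit is greatest.

Once you have a winner, vary the particle concentration. More particles make larger clusters, but excess nanoplatelets can lower the rate, possibly through precipitation.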